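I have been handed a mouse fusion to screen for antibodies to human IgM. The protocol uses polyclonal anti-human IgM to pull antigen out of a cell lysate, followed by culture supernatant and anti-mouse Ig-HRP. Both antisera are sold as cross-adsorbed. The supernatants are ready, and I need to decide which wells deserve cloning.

What else could hold mouse antibody here? The coat could, because adsorption on mostly IgG can leave antibodies that bind mouse μ chains. Every IgM secretor might then look positive.

I will add parallel plates developed with protein G-HRP, which does not see IgM. Those need an F(ab')2 coat, or protein G will bind the capture antibody itself. The original detector stays, to catch weak IgGs. I will isotype hits and favor wells that need lysate and register with both detectors. Since lots differ, I will also test irrelevant mouse IgM without lysate.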